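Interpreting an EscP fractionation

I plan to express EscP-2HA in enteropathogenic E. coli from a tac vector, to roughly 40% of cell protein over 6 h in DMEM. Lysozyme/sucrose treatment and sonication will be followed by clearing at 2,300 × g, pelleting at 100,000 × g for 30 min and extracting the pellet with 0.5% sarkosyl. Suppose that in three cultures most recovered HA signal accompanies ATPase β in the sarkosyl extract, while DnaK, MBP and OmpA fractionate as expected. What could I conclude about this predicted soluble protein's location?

The inference depends on EscP reaching the sarkosyl extract for the same reason as ATPase β. Yet the markers are native proteins at normal abundance, whereas EscP would make up roughly 40% of cell protein, far exceeding its secretion partners and any specific membrane binding sites. Aggregation is likely at that load. Correctly distributed markers show that the compartments were separated, but none reports where aggregated EscP would go.

The clearing spin might be assumed to remove that material. However, 2,300 × g mainly removes unbroken cells and large debris. Some large inclusion bodies would be lost, but smaller or sonication-fragmented aggregates would remain and then pellet at 100,000 × g. The extraction offers little further discrimination, because sarkosyl dissolves many protein aggregates as well as inner membranes. OmpA staying insoluble shows only that the outer membrane resisted extraction. DnaK can bind aggregates, but a mostly soluble DnaK pool would not exclude them.

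To explain the result, aggregates would have to account for most of the recovered signal, which is entirely plausible here. Recovered signal also omits whatever was discarded in the clearing pellet. The error would recur in all three cultures, and it would not cancel against markers that do not share it.

The supportable conclusion is therefore only that overexpressed EscP-2HA is sedimentable and sarkosyl-soluble. Aggregation is the likelier explanation, and inner membrane localisation is not established. The fractionation should be repeated near native abundance, ideally with a chromosomally tagged allele shown to support normal secretion, and with every fraction accounted for, including the clearing pellet. The 100,000 × g pellet should also be loaded beneath a sucrose flotation gradient, where membrane-bound EscP would rise with ATPase β and aggregates would stay near the bottom. Co-flotation at native levels would support membrane association, with salt and carbonate washes then testing whether it is peripheral.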